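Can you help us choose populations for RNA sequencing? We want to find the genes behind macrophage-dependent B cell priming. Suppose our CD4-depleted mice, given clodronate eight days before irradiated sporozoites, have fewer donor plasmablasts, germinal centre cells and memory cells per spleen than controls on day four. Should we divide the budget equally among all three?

First establish which deficits exceed the general loss of B cells. In this model clodronate greatly lowers the splenic B cell total, and only donor plasmablasts fall disproportionately, so three low counts needn't be three priming defects. Other labs' results are mixed, so check and report your own bead-counted totals. If they are unchanged, choose from absolute counts. If they are down, convert each subset to 100 × its count ÷ that spleen's B cells. A normal ratio won't prove intact priming, but spend first on whatever stays reduced, most likely plasmablasts.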